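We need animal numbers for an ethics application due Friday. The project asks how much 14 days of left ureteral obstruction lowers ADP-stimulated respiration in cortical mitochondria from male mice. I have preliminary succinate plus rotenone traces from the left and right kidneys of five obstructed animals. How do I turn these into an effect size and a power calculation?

Ordinarily you would power a paired test on the mean left-right difference, but that sizes the experiment for the wrong quantity. The right kidney filters more and receives the same circulating signals, and its succinate respiration may fall by something like half. Pairing removes whatever loss the kidneys share:

Left − right = (left − sham) − (right − sham).

Adding obstructed mice cannot recover that loss, so request a concurrent sham-operated group, also harvested on day 14. Choose the smallest reduction from sham that matters, Δ. For 80% power at a two-sided 5% level, start with about 16 × (SD/Δ)² mice per group. Use the standard deviation between animals, allowing a margin because your pilot is small and contains no shams.

Specify that all three kidney groups will be processed together at equal protein concentration. Report all three contrasts with confidence intervals, pairing only kidneys from one mouse. Evidence for the size of the right kidney's decline is limited, so let your own right-minus-sham estimate establish it in your strain.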